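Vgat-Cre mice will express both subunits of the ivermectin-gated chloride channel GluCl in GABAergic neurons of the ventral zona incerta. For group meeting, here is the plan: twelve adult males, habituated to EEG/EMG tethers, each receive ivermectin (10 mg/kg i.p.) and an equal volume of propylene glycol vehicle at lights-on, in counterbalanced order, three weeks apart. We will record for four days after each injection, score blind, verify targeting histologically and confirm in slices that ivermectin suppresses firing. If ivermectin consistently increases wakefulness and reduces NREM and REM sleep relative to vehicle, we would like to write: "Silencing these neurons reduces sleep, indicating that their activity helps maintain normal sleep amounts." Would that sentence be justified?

The EEG/EMG comparison measures how sleep differs when a GluCl-expressing mouse receives ivermectin instead of vehicle. The proposed sentence attributes that difference to one population of neurons, so what matters is whether anything else differs between the two sessions.

Several alternatives are well covered. Injection stress and propylene glycol are common to both arms, dosing at lights-on matches circadian phase, and habituation and blind scoring address tether discomfort and scorer bias. Ivermectin clears slowly, but three weeks is a generous interval for an effect expected to last days, and counterbalancing would help expose carryover. Histology will establish where the channel is expressed, and the slices will show that ivermectin can suppress firing there.

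However, the injection also delivers ivermectin to the rest of the animal, and the drug is not exclusive to GluCl. It acts on mammalian GABA-A, glycine and other receptors. P-glycoprotein limits its entry into the brain, but this experiment depends on some getting in, peripheral tissues are exposed regardless, and 10 mg/kg is a substantial dose. Every mouse in which the neurons are silenced also experiences these other actions, while no vehicle session includes them.

One might argue that a drug enhancing inhibition should sedate, making extra wakefulness evidence of specificity. That does not follow, because inhibition operates in both sleep-promoting and wake-promoting circuits, and malaise or altered temperature regulation can also keep a mouse awake. Such an effect could reduce both NREM and REM sleep, last for days and appear in all twelve animals, alongside perfect histology and slice results. Whether ivermectin does this here is unknown, and nothing in the design would reveal it.

The sentence would therefore not be justified as the plan stands. The result would show only that ivermectin reduces sleep in these GluCl-expressing mice. I recommend adding one group of Vgat-Cre littermates, prepared identically but with a control construct lacking functional GluCl, and running them through the same ivermectin and vehicle crossover. The sentence becomes defensible if a direct comparison shows that ivermectin reduces sleep more in the GluCl mice than in those controls.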